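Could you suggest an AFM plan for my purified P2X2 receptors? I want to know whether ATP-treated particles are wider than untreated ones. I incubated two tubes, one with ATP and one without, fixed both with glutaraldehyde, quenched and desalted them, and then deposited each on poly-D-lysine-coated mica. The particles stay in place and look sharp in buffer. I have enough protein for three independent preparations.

Keep your poly-D-lysine surface and image both samples under matched conditions, using the same buffer, force and pixel size. Alternate between samples with the same tip where possible, because a blunter tip makes every particle look wider.

Polylysine is a concern when a protein must respond to its ligand while attached. Tight binding may restrain the subunits, and the positive coating may capture ATP, so a working receptor can seem slow or inactive. Your receptors met ATP in solution and were fixed before they touched the mica. They have no response left to perform, and firm attachment simply helps you obtain good static images.

Collect several fields from each sample and hide the sample labels during analysis. Measure the height and the width at half height of every isolated particle that meets a rule set in advance, whether or not it shows lobes. Then compare the conditions, treating each preparation as one replicate. Report any difference as one between fixed samples, since fixation can affect shape and these images cannot give a rate.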